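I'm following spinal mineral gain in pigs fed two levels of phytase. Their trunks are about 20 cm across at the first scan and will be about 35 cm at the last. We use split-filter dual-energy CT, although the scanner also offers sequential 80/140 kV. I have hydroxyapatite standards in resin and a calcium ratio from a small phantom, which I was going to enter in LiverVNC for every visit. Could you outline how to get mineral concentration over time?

Your pigs will grow from head size to abdomen size, so any size-dependent error will be mixed into their mineral gain.

LiverVNC seems to allow for growth, but its beam-hardening correction is built for iodine, whose ratio shifts more than calcium's. The consequence is approximately:

reported/actual concentration = (true ratio − 1)/(effective ratio − 1)

Split-filter calcium ratios start close to one. In a large pig, the correction can apparently carry the effective ratio to one or past it, sending bone to the top or bottom of the HU scale. Changing to sequential mode with the defaults would give believable images, but late visits would retain calcium and read about a fifth low.

1. Prepare phantoms matching the trunk at each visit. Scan several standards and a resin blank in each, using the pigs' protocol.
2. For each diameter, fit a line with high-energy HU on the horizontal axis and low-energy HU on the vertical axis. Its slope is your ratio.
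3. Examine how the slopes change. They can decline with growth in split-filter mode and increase in sequential mode, so never transfer a trend between modes.
4. Turn the iodine correction off for all visits, and enter the ratio matching each animal's current size. Both changes are necessary. A large-phantom ratio with the correction active accounts for growth twice, while the small-phantom ratio alone ignores it.
5. Choose basis materials for the background, using fat and resin for standards and fat and soft tissue for vertebrae.
6. Build an enhancement-to-concentration line for every diameter with the correction still off.
7. Check virtual non-contrast values against the blank. Reduce the ratio if residuals grow with concentration, and increase it if they become more negative.
8. Convert vertebral enhancement using the matching line, then compare the diets' trajectories.

The expected error sizes rest on limited phantom evidence, so let step 7 decide whether your setup works, and repeat it after software upgrades.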